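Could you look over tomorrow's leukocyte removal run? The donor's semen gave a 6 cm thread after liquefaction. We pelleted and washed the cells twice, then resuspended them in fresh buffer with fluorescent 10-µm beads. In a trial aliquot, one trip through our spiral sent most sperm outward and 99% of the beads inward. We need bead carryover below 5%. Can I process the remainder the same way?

Leukocyte-sized particles can stray into the sperm outlet when viscous semen enters a spiral unwashed, apparently because gel survives dilution. Such samples need repeated passes to condition the fluid. Your cells have been washed into buffer, so the original thread length no longer describes what enters the chip, and your beads are going where they should.

Go ahead with a single pass at the same flow rate. Collect the outer fraction and do your routine sperm and leukocyte counts. Your 1% carryover already meets the target.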